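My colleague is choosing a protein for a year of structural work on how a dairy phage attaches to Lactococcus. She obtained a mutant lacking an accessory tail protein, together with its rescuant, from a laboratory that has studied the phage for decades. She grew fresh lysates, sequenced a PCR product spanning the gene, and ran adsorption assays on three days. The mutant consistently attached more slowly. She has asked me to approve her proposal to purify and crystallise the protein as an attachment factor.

I would hold the proposal until the complete genomes of those two lysates have been compared. Her choice of protein depends on its absence being what slows attachment, and she has yet to show that the rescuant otherwise matches the mutant.

The supplier's experience does not settle that. Plaque purification fixes chance variants, propagation adds others, and tubes get mixed up. A pair can be exactly right at the target and still be separated by a dozen or more protein-altering mutations. A stray change in a baseplate gene could slow adsorption on all three days and send her after the wrong protein. There is too little evidence to say how common mismatches are, but checking costs little beside a year's work.

I recommend that she do the following.

1. She should extract DNA from the assayed lysates without regrowing them and sequence it in full, including the parent if she can get it.
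2. She should map everything to the same reference, check the edit's boundaries, and search for substitutions, indels, large deletions and segments from other phages. Regions that cannot be resolved should be listed.
3. For every variant, she should note the protein change and divide supporting reads by total reads at that position. An intermediate fraction points to a mixture.
4. She should check that the rescuant carries essentially all the mutant's near-fixed variants outside the repair. Many variants private to each would cast doubt on its ancestry.
5. If the edit is the sole difference, she can credit it with the slow attachment. Before ordering materials, she should consider whether it also disturbs neighbouring tail genes.
6. If there are other differences, she should reconstruct and resequence a pair from one clone, or see whether independent mutants attach slowly while several intact isolates attach normally. A suspect variant found in a normally attaching isolate is unlikely to be the sole cause.

For now, the proposal should give the measured adsorption difference and state that mutations outside the verified locus remain possible.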